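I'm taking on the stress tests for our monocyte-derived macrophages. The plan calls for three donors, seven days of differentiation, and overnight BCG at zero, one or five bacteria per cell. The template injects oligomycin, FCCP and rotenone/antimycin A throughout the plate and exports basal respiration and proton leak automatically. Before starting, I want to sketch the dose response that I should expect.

The export assumes that the floor under each trace stays level, so that measuring it once at the finish is enough. But the assay itself acts on the cells before that measurement. When the act of testing raises the floor, everything recorded earlier seems to stand less high above it.

My floor is the rate after rotenone/antimycin A, and in infected macrophages prior FCCP can raise it, probably by setting off an oxidative burst. Uninfected and lightly infected wells are likelier to escape. At five bacteria per cell, the trace could finish higher than it began, giving negative basal respiration and leak. I'd therefore expect the export to show too steep a decline. Some decline is likely to be real, but I could mistake the top dose for mitochondrial collapse.

To get a curve worth sketching, I need non-mitochondrial rates from companion wells with no FCCP. For each donor and dose, including zero, I'll plate six standard wells beside six that receive vehicle at the second injection. Infection alone can raise the background, so I won't share one value across doses. I'll average each vehicle group's final minima and subtract that from the matching last baseline and oligomycin minimum. Before plotting, I'll check that the arms overlap until port B and that corrected leak falls between zero and basal respiration.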